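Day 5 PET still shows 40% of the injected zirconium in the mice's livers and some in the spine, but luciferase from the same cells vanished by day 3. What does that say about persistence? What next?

Most likely, the bulk of the cells died by day 3 and you're imaging the label they left behind. Liver macrophages retain zirconium from the cells they clear, while released zirconium binds bone, which explains the spine. The 40% therefore doesn't mean that 40% survived. Luciferase needs living cells, so it's the better guide, although a small population could sit below its detection limit.

I'd work through it in this order.

1. Repeat the bioluminescence with fresh luciferin at 150 mg/kg, an open filter and exposures of up to five minutes, imaging from about 5 to 25 minutes after injection. Shave the mice and include a positive control. At necropsy, image the liver, spleen, lungs and spine directly in luciferin, since liver absorbs light strongly.
2. Test those tissues for the cells themselves, using flow cytometry with a donor marker and viability dye, or qPCR for the transgene. This is the deciding experiment. Little or no donor signal supports clearance, whereas live donor cells suggest weak or silenced luciferase. Spike known cell numbers into control tissue to establish your detection limit.
3. Flush a femur and count marrow and bone separately. Activity mainly in the bone supports free zirconium, while marrow activity warrants checking for donor cells.
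4. In the next cohort, compare labeled and unlabeled cells by bioluminescence at 4 hours and daily, with three or four mice each. Add killed, labeled cells to see what PET looks like without survival.
5. If the spine signal matters, add a labeled group given deferoxamine, which gets released zirconium excreted before it binds bone. With animal approval, give 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan, alternating legs. Bone background should largely disappear while true marrow homing remains. Label in engulfed debris may persist, so remaining liver signal still won't prove survival.

If only labeled cells disappear, reduce the activity and oxine per cell and check viability over several days in culture. If both disappear, look at cell condition at injection, missing growth support, or innate rejection, which may call for a more immunodeficient host. If live cells persist without light, use a brighter reporter or a different promoter.

For now, report hepatic retention of ⁸⁹Zr at day 5, with no viable cells detectable by bioluminescence from day 3.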